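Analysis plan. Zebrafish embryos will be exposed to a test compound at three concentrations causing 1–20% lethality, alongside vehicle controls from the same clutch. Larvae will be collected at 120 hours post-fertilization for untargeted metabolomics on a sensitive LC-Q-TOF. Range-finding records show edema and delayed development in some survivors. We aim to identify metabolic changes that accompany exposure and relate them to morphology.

The conventional choice would be dozens of larvae per tube. However, one larva can yield as many quality-filtered features as ten, and pooling blends malformed animals with siblings that may resemble controls. Each replicate will therefore be one larva.

Because results differ among laboratories, we will first compare one, two and ten larvae per tube, pooling only if singles clearly lose filtered features or metabolites we need.

We will expose about 16 embryos per condition in separate wells, score and freeze survivors individually, and analyze 8–12 spanning normal and abnormal appearances. Each will be freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged.

Spare controls will form a pooled reference diluted to one larva equivalent. Every batch will include blanks, five reference aliquots and a 50–200% dilution series for filtering features. Retained intensities will be divided by the batch reference median, then by the same-clutch control median.

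We will label principal component plots by phenotype and inspect later components for treatment patterns if severe abnormalities dominate the first.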